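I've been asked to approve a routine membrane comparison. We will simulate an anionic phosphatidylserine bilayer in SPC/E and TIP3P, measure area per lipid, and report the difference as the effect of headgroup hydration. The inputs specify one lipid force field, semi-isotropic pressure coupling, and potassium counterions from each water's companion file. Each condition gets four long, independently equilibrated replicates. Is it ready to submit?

My first thought is slow area relaxation, but long, independently equilibrated replicates should let me detect that. Reading the inputs again, I see that we name one variable and actually change two. Whenever a dependent setting follows the main one, its effect gets folded into the result under the main one's name. Agreement between replicates won't expose it.

The companion files mean that we have two different potassium models next to a negatively charged surface. If one binds more, it could screen headgroup repulsion and tighten the packing. We would then call an ion-driven contraction a hydration effect.

I know that this kind of misattribution arises with A-RNA. The helix is more inclined in SPC/E than in TIP3P mainly because the K⁺ used with SPC/E binds more at its phosphates and major groove. That rests on limited testing, and a bilayer is a different system. I should treat both the size and the direction here as open.

So I won't submit it yet. I'll add SPC/E with the TIP3P ions and TIP3P with the SPC/E ions, labelled as diagnostic controls, and keep lipid, water and ion numbers equal across all four. I'll count K⁺ contacting carboxylate, phosphate and carbonyl oxygens, with cutoffs at the first minima of our own distributions. Equal salt is no evidence of equal binding. If my suspicion is right, contacts and area should both follow the ion file. We will report as a water effect only the area difference that exceeds replicate noise when the ion parameters are the same.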